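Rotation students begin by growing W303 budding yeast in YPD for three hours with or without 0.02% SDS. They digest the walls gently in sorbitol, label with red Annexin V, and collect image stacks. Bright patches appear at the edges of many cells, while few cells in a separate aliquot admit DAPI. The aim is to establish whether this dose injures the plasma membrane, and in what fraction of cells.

1. Counterstain with Calcofluor white, because healthy bud scars also bind Annexin V. Evidence for this is limited, so check your untreated cells.
2. Reject patches on chitin rings, which are scars. Accept those on chitin spots, because wounds gather chitin.
3. Compare the percentage of cells with any patch outside scars between cultures.
4. Repeat the DAPI test on undigested cells for 15 minutes, with and without SDS, each with and without 20 mM EGTA. Calcium-dependent repair appears to conceal most wounds, so strong uptake only with both supports injury.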